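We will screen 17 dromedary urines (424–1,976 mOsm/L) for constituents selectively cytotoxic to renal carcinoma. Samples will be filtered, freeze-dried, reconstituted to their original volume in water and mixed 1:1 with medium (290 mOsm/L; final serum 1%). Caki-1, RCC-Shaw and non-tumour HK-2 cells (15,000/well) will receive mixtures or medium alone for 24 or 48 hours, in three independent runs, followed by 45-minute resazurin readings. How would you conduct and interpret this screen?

Let's follow what reaches the cells. Filtering removes microbes, and freeze-drying removes water and volatiles, but restoring the original volume brings back essentially all the salt and urea. Mixing 1:1 then gives us about 357 to 1,133 mOsm/L, against 290 in the control. The bottom of that range is tolerable, but an abrupt step to roughly 500 or 600 commonly arrests or kills cultured cells, and any urine above about 800 gets us there. Urea enters cells and contributes less sustained shrinkage than salt, but hundreds of millimolar urea is harmful too. HK-2 cannot cancel this effect, because lines differ in osmotic tolerance, and that difference would look like selectivity.

Next, we have halved the medium's nutrients and buffer while adding potassium and possibly alkali. Half-strength nutrients alone should have a modest effect over 48 hours, but tens of millimolar extra potassium or a marked pH shift could add to the injury. We should keep serum at 1% everywhere, check pH after equilibration and include medium diluted 1:1 with isotonic saline.

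Finally, urine can fluoresce or reduce resazurin. This is probably a smaller error, and we can remove it by reading in fresh medium with cell-free blanks.

As written, we should expect viability to fall largely with urine concentration, so the screen would produce misleading hits. We should measure each reconstituted sample's osmolality, dilute it to about 300 mOsm/L before mixing, and run a dilution series. Any stronger exposures need osmolality-matched NaCl or mannitol controls, plus a mixture matching the urea and potassium, on all three lines. We then plot viability against final osmolality. A urine merits fractionation only if it harms both carcinoma lines more than HK-2, beyond its matched controls, with death confirmed independently of resazurin. Toxicity that follows the control curve is no evidence of an anticancer constituent.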